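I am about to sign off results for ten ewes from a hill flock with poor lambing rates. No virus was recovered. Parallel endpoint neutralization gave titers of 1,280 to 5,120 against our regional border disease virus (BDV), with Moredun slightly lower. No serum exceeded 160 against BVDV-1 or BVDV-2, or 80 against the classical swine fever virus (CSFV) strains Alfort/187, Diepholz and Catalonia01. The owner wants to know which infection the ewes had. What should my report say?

Report probable BDV infection. That call is unsafe when CSFV has been tested with genotype 1 alone, since sheep exposed to a CSFV-related ovine pestivirus may reveal their high CSFV titers only against genotype 2. Diepholz and Catalonia01 are both genotype 2, and your sera neutralized them poorly, so no such response has been overlooked. The ordinary fourfold criterion applies. Even your lowest regional BDV titer divided by the highest competing value, 1,280/160, gives eight, and all the ewes agree. You can sign off without another round.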